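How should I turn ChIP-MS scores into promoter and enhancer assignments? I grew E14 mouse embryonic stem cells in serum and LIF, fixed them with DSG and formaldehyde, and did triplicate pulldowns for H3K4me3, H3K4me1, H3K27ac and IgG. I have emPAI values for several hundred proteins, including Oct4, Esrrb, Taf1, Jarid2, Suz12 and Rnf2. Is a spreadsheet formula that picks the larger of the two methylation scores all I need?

That formula is a useful first pass, but Jarid2, Suz12 and Rnf2 need a warning label before you even look at their numbers.

Your antibodies collect fragments by their marks, so each score reflects a protein's entire footprint. Taf1 concentrates at active promoters rich in H3K4me3, which makes it easy to classify. Polycomb proteins extend over wide regions around repressed promoters, with similarly little H3K4me3 and H3K4me1. Expect their scores to be close. PRC2 members such as Jarid2 and Suz12 tend to land just on the enhancer side, although they bind bivalent promoters. PRC1 members such as Rnf2 may land just on the promoter side. Triplicates will faithfully repeat the error because they sample the same regions.

Set up the sheet like this.

1. Take mean emPAI values and drop anything less than fivefold above IgG.
2. Assign a tentative class from the larger score, and add a column for H3K4me3/H3K4me1.
3. Mark all PRC1 and PRC2 subunits unreliable, on either side. Read their enhancer assignments as possible binding around repressed promoters. Label other close scores ambiguous, without assuming dual binding.
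4. Divide the H3K27ac emPAI by the larger methylation emPAI to get a rough activity ranking. Do this only for proteins with emPAI of roughly 0.1 or above. Low activity plus close scores suggests repressed promoters, though it is not proof.
5. Download matching ChIP-seq data where available, bin the signals, and correlate each protein with each mark. View both marks across the complete bound region and several kilobases on either side. Define "close" from the margins of your misassigned proteins, then give promoter and enhancer accuracy separately, including and excluding Polycomb.

Your conditions resemble the single setting in which this behavior is documented, but there is no established cutoff to borrow. Also remember that real enhancer binders often occupy promoters too, so describe your assignments as preferences.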